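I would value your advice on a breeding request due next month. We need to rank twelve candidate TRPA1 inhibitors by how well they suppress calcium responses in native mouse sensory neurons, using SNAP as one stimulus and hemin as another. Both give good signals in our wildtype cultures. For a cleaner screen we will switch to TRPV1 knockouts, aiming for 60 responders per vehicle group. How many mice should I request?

First find out whether those knockouts leave you anything to inhibit. Without TRPV1, TRPA1-mediated SNAP responders can dwindle to around one neuron in a hundred, even though mustard oil still works. Sixty responders would then take 60/0.01, or 6,000 cells, and might all be background. Hemin tends to retain most responders, so treat each stimulus separately. The SNAP evidence is slim and labs' findings differ, which makes your own pilot essential.

Measure response size and frequency in wildtype, single knockout and double knockout cultures. Also test wildtype cells with 1 µM BCTC, started three minutes early to block TRPV1. This usually preserves most slow SNAP responses. If 100 µM AP-18 confirms that they depend on TRPA1, screen that way.

If you need knockouts, try sensitizing them for ten minutes with 100 µM forskolin and 50 µM m-3M3FBS. Include untreated cells, and verify that sensitized double knockouts respond to ATP but barely to SNAP.

Then divide 60 by your measured responder fraction, multiply by the number of groups, and divide by usable neurons per mouse.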